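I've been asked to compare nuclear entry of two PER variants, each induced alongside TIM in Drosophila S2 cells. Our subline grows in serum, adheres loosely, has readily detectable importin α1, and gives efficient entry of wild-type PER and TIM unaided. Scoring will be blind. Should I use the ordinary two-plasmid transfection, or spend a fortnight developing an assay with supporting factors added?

I'd be borrowing the machinery of an old laboratory stock, and a host's own oddities can pass for properties of whatever is put into it. E. coli K-12 looks like an empty host for attaching foreign sugars to proteins, yet its leftover surface-sugar genes can leave most of the product unmodified.

The corresponding trouble in S2 cells needs weak import. Some sublines probably have too little importin α1, which admits TIM and its passenger PER, so entry is slow and partial and variants may look alike. Ours, however, has the protein and imports this very cargo efficiently. The function I depend on is already verified.

So two plasmids it is. I'll heat-shock for 30 minutes at 37°C, fix every two hours through eight, and score at least 100 cells per condition, comparing each variant's onset and plateau with wild type in the same run.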